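Mirin is used to find out whether reversed forks, which form when DNA replication backs up, are scarce because a nuclease destroys them. If blocking the nuclease brings them back, destruction gets the blame. However, mirin may also steer more forks into reversing, which would exaggerate the apparent destruction.

Aminooxyacetate is used to measure an enzyme's contribution to bacterial hydrogen sulfide production. It can increase the gas instead, probably by disabling chemically similar enzymes that consume it. Both methods mistake the net result of two actions for the size of one.

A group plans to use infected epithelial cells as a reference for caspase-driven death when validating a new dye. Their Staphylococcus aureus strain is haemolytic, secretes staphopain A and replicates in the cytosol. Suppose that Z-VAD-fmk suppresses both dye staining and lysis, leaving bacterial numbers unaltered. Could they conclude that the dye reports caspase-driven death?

The reference is defined by sensitivity to one inhibitor, which cannot distinguish between susceptible processes with a common outcome.

- The blocker is Z-VAD-fmk, matching mirin and aminooxyacetate.
- The named targets are caspases, matching the nuclease and the sulfide producer.
- The overlooked contributor is staphopain A. As with mirin, the likely error is exaggeration, so a dye for dying cells might be wrongly certified as caspase-specific.

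Z-VAD-fmk inhibits purified staphopain A, which itself promotes apoptosis-like epithelial death. How much protection this explains in cells is unknown, and bacterial numbers cannot say, because early growth is normal without the enzyme. The group should withhold the claim and repeat the infection in caspase-knockout cells, where a caspase-specific signal should disappear. They should also use an independent reporter to check that caspases activate before membranes rupture, since late activation doesn't show that they caused the death.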